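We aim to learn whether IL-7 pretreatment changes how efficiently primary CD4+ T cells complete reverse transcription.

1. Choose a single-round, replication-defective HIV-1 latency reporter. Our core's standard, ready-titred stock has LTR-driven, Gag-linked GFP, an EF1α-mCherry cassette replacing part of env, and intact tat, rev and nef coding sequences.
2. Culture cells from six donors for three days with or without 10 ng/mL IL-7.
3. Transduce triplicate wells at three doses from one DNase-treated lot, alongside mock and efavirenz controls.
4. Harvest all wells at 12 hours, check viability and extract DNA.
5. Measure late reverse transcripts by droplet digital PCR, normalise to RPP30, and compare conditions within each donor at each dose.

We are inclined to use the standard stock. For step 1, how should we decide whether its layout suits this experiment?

The measurement here is viral DNA at 12 hours, so I need to work out which features of the stock can act before then. A latency reporter is arranged to distinguish silent from active proviruses after integration. In that setting I would worry about EF1α interfering with the LTR, or IL-7 changing the expression of either colour. This experiment never reads fluorescence, so those concerns fall away.

Could the intact genes matter earlier? New Tat, Rev and Nef require a DNA template, so they follow the step being measured, and I expect little expression by 12 hours in these cells. Nef made in the producer cells can affect particle infectivity, but both arms receive the same lot. The virus cannot spread, so later rounds cannot amplify a difference either.

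The inserts may make the genome longer than that of ordinary HIV-1, which could lower the yield of finished DNA. Again, both arms copy the same template. The usual late amplicon, running from the LTR into the leader before gag, reports the second strand transfer and should be untouched by either insert. Leftover plasmid would carry that sequence too, but DNase reduces it and the efavirenz wells reveal what remains. RPP30 accounts for differing cell recovery, while the viability check and three doses should expose toxicity or saturation.

One consequence of the layout does reach these early hours. With env disrupted, the particles need an envelope supplied separately, often VSV-G. That works well in the cell lines commonly used for titring, but enters resting CD4+ T cells poorly, and IL-7 might change how many particles get in. More late DNA per cell could then reflect better entry as well as better completion. Rearranging the reporters would not help, and even an HIV envelope would leave some of that ambiguity, since IL-7 can alter coreceptor levels.

I am confident that the layout is suitable, and I would use the standard stock. My one addition would be to measure early, strong-stop products in the same DNA and compare the ratio of late to early products within each donor, so that the result speaks to completion among the genomes that began reverse transcription.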